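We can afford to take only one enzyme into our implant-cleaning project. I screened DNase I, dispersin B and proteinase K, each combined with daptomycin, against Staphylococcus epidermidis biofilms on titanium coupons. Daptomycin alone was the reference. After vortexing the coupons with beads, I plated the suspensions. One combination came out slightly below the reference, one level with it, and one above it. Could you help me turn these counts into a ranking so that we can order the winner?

A ranking from these plates could put your best enzyme last. A surviving cluster makes one colony, so an enzyme that splits clusters earns more colonies per living cell. Each candidate may do this to a different degree.

Repeat the screen with a vehicle group and each enzyme by itself, counting shed cells too. For each candidate, calculate (combination − daptomycin) − (enzyme − vehicle) in mean log10 units, with a confidence interval. Negative scores support added killing, provided the enzyme inflates counts equally with and without the drug.

That assumption is untested here, so give most weight to a direct check. Look at the bead-vortexed suspensions under a microscope. Where aggregation differs, wash away the drug and mildly sonicate half of every sample. Use a duration at which counts level off and a dispersed control loses no viability, and verify that particle sizes agree across groups.

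Rank the candidates by their reduction below daptomycin alone in those matched suspensions. Even the apparent loser stays in contention until then, although it may prove useless.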